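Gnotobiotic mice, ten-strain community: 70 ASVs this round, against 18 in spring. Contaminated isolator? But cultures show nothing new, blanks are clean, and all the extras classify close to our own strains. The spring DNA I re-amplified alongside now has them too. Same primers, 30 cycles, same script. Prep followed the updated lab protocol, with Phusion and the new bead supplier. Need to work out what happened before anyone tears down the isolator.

Leave the isolator standing. The spring DNA gained the same extras, so they arose at or after PCR. My best bet is chimeras between your ten strains, encouraged by the switch to Phusion. Fidelity describes base errors, whereas chimeras form when incompletely extended products prime on related templates, especially late in 30 cycles. Phusion can make several times more than a less accurate enzyme, and chimera callers miss many, so they can survive your script.

Align the extras against every 16S copy in your strains. Chimeras match one parent up to a breakpoint and another after it. Scattered single-base differences instead suggest polymerase or sequencing errors, so compare run quality and the denoiser's error plots. Differences only at the ends point to incomplete primer trimming. The beads are a weaker suspect, since extraction beads never touched the spring DNA and cleanup beads mainly alter size selection.

To confirm, amplify spring DNA and one current extract with the old enzyme and Phusion, each at 20 and 30 cycles, and sequence them together. Compare the percentage of reads at least three bases closer to a two-parent chimera than to any single reference. Compare the two protocols for template input, extension time and primer concentration too. For Phusion, start with 1–5 ng template, 0.5 µM primers and 30 seconds of extension, using the fewest cycles that give enough product. If the extras persist, return to the complete spring protocol. If you need another enzyme, try KAPA HiFi or AccuPrime, testing them the same way because rankings may vary with conditions.

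You can probably rescue this round by removing chimeras against your known references and mapping the remaining reads to them. Keep checking the unmatched reads, since a real contaminant would appear there.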